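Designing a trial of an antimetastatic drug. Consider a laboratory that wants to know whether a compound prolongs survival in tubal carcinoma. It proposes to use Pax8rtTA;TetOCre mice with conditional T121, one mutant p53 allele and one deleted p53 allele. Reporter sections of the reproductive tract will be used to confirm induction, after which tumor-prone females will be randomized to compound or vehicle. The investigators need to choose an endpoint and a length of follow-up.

Survival reflects control of metastasis only if metastasis is what kills the animals. Nearly all of these mice die within about two months from an overgrown thymus that compromises breathing, before cancer has spread widely. Reproductive tract sections give no warning, since the driver recombines in thymic epithelium without doxycycline while sparing the untreated oviduct. This unscheduled recombination is the leading explanation for the overgrowth.

Tissue selection must therefore follow the mutation's potential for harm as well as the promoter's expression. Thymus and oviduct are taken from induced and never-induced reporters, co-stained for epithelium, and read against Cre-negative reporter littermates. Because label reveals recombination alone, a positive thymus calls for a pilot of the tumor genotype, with and without induction. Breathing and thymus weight are compared with Cre-negative littermates over the proposed follow-up.

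A workable route to peritoneal disease is to recombine oviduct organoids in culture and graft them into the ovarian fat pads of nude mice, at the cost of normal T cell immunity. The laboratory should randomize graft recipients and set follow-up by the course of their disease.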